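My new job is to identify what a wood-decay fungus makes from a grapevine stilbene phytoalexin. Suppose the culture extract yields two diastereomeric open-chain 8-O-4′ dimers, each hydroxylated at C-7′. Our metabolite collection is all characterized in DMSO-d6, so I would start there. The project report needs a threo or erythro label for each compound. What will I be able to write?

I can't lean on the H-7′/H-8′ coupling. For resveratrol and pterostilbene dimers of this type, both alcohols give practically the same value in DMSO-d6, around 6–7 Hz.

What I need is two carbon spectra, acquired and referenced alike. HSQC and HMBC will locate C-7′, upfield of C-8′ in an alcohol. Between isomers I expect roughly 0.5 ppm at C-7′ and up to 1 ppm at C-8′, and I'll call the one that is downfield at both threo. Then I'll move both into acetone-d6 and measure the H-8′ doublets. Resveratrol-derived alcohols give about 7 Hz for threo and 6 Hz for erythro there, though a pterostilbene-containing pair might stay together.

I could safely write, "Relative configurations were assigned from comparative carbon shifts, following literature precedent," adding the acetone result if it agrees. "The DMSO couplings establish threo" would overreach, as would "free rotation causes the similar couplings."

I'll use the first wording, and insert "tentatively" and look for a standard if acetone fails to back it up.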